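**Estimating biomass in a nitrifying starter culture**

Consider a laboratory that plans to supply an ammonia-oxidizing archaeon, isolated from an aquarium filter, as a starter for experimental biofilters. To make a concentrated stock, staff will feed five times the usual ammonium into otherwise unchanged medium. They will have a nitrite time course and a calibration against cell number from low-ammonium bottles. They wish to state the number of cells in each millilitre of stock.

Nitrite records how much ammonia has been oxidized. It stands in for biomass only while oxidation and growth remain in proportion. In fed-batch culture, an ammonia-oxidizing archaeon can stop multiplying and still produce nitrite, so a steadily rising curve may conceal a constant population. A calibration from dilute bottles cannot reveal this, and the behaviour of a new isolate has to be measured.

The essential step is to determine cell density independently, particularly near the end of the run. Take paired samples for nitrite and for direct counts or calibrated 16S qPCR. For each interval, divide the increase in cells by the increase in nitrite. A steady quotient supports the conversion over that range, whereas a quotient approaching zero shows that growth has stalled.

If it has, divide the culture among replicate tubes containing ammonium. Compare no addition, pyruvate at 1 mol per 2 mol of total ammonium, and trace elements plus iron. Follow both cells and nitrite for several days, and adopt whichever supplement restarts growth. Label the stock with the cell density measured at bottling.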